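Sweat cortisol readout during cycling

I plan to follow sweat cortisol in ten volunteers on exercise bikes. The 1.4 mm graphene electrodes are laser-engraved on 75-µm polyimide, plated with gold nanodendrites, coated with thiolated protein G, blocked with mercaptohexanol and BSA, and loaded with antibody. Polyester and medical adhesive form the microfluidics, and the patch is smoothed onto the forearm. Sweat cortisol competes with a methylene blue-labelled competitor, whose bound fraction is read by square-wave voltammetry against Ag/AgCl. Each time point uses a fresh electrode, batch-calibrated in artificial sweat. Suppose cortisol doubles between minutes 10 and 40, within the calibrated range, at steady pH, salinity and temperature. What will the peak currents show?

Cortisol and the labelled competitor share a limited number of antibody sites, so more cortisol leaves less methylene blue at the electrode. If the experiment gave a wrong answer despite good calibration, the fault would probably lie in something that differs between artificial sweat on the bench and a patch on a moving arm.

One candidate is bending, which could crack the graphene or loosen the gold, changing the current independently of cortisol. A 75 µm film on a forearm of roughly 35 mm radius experiences a surface strain of about 0.1%, perhaps a few times more within the laminate. Across 1.4 mm, the electrode departs from flatness by only about 7 µm. To hide a doubling, bending would need to shift one electrode relative to another by roughly ten percent or more. Such gentle curvature, similar at both times, is unlikely to do that.

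Another candidate is sample delivery. Sweating may only just be established at minute 10, and an incompletely wetted electrode could give a falsely small peak. However, poor filling usually disturbs the baseline or breaks contact with the reference, so it is unlikely to pass as a normal voltammogram. Once filled, a chamber holds a volume set by its geometry, and fresh electrodes prevent bound cortisol from carrying over between readings.

The methylene blue peak should therefore be smaller at minute 40 than at minute 10. It need not halve, because competitive binding gives a sigmoidal response against log concentration. Near the middle of that curve, the fall will be about 0.3 times the current change per tenfold increase in cortisol. With filled chambers and the incubation time used for calibration, converting both peaks through the batch curve should recover the approximately twofold rise.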